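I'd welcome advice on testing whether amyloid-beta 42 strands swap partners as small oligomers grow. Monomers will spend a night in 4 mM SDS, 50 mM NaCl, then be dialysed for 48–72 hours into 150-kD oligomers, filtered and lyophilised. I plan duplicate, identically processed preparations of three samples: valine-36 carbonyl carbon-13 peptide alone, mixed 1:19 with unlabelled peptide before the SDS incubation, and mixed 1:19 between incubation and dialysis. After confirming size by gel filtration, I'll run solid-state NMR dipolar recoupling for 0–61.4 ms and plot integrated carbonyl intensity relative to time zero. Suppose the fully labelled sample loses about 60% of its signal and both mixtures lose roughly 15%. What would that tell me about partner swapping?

On its own it would tell you little, because both mixtures could lose roughly 15% whether or not strands swap.

Identical processing and duplicates reasonably cover preparation differences, but the unlabelled peptide contributes its own signal. Each molecule has about 50 carbonyl and carboxyl carbons, at 1.1% natural carbon-13 abundance. Twenty molecules therefore supply about eleven background carbon-13 nuclei for every valine-36 label, so roughly 90% of your integrated signal is background, which decays slowly regardless of partners.

Suppose that background loses 15%. Even if the late mixture kept every original partner and its labels lost 60–85%, its total loss would be only about 19–21%. The contrast you need is therefore around five percentage points, and you would need very tight replicates to trust it.

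I would dilute less, perhaps 1:3, and measure unlabelled oligomers so you can subtract their contribution. Also mix separately finished labelled and unlabelled oligomers as dry powders for a no-swapping reference. If the late mixture then matches the early one and decays clearly less than that reference, you have good evidence of swapping.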